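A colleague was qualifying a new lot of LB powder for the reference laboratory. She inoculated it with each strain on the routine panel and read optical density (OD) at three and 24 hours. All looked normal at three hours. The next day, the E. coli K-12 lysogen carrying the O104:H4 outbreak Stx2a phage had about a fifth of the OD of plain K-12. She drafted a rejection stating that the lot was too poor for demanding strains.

These readings do not justify rejecting the lot. Even in good, inducer-free LB, this lysogen can grow as fast as its parent and then collapse early in stationary phase to about 10-30% of the parent's final OD. Prophage induction is the likely cause.

She should follow both strains for 24 hours in the new lot and an accepted one, recording doubling time, peak, endpoint, and the loss 1 − final/peak. For each lot, she should also compare the exponential starter with the final whole culture by qPCR. With ΔCt = Ct(phage gene) − Ct(chromosomal gene), phage enrichment is 2^[ΔCt(starter) − ΔCt(final)].

A fall with strong enrichment in both lots points to the prophage. A low plateau confined to the new lot, without enrichment, points to the powder.

She should not excuse every Stx2a lysogen this way, since those carrying 933W can release no detectable phage when uninduced. The crash is known only for the outbreak phage and a close relative in K-12, so each panel lysogen needs its own baseline curve.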